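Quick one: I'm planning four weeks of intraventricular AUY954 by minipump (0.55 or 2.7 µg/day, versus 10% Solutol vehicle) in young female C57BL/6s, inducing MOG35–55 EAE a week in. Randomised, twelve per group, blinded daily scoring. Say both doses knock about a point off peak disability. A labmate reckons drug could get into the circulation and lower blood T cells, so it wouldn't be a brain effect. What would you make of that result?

The labmate's mechanism is real: drug in cerebrospinal fluid drains to blood, and AUY954, an S1P1 agonist, traps lymphocytes in lymph nodes. Infusion also starts before immunisation, so any sequestration would cover the period when T cells travel to the cord.

The question is whether enough drug is available. In a 20 g mouse, these doses are about 0.03 and 0.14 mg/kg/day, even if everything escapes. Systemic dosing for strong, sustained lymphopenia is roughly of the order of 1 mg/kg/day. The high dose could plausibly lower counts somewhat, but the low dose is some thirtyfold below that level and delivered slowly. If leakage drove the benefit, a fivefold increase in this submaximal range should also give clearly more protection. Equal benefit fits a locally saturated effect better, although clinical scores resolve dose differences only coarsely.

The likeliest reading is therefore a mainly central effect, with the 0.55 µg/day group providing the stronger evidence. Blood T cell counts before immunisation and around onset would check this cheaply. Counts matching vehicle in protected mice would answer the objection, while a fall confined to the high dose would leave the low-dose conclusion intact.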